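A cell biologist naturally assumes that any vial of antimycin A, a respiration blocker, will do the same job. Yet one lot can arrest a heart-derived cell line while others scarcely slow it. The reason is unknown, and returning to that vial merely reproduces the oddity.

Biochemists trust plasma-derived clotting factor X in much the same way. Traces of active protease distort its measured binding to certain viral vectors, possibly by damaging them. Each preparation does more than its name promises, which brings me to your proposal.

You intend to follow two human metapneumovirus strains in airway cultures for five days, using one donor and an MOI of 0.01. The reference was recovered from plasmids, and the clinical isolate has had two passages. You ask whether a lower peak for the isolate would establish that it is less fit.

With one preparation representing each strain, the quirks of a batch are inseparable from genetics. Your isolate is the single antimycin vial, and defective particles, invisible to titration, could be its hidden protease. The resemblance is only in the pattern: these particles hamper intact virus, so you would underrate the strain.

In influenza, 0.01 can be too high to escape stock effects, and an apparent disadvantage can vanish at 0.001. I can only suspect this of your virus, so check it. Infect at least three inserts per strain at each of 0.001, 0.01 and 0.1, commit to the lowest as primary, and confirm that every insert becomes infected. Should the isolate fall behind only with larger inocula, report a probable stock artifact.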